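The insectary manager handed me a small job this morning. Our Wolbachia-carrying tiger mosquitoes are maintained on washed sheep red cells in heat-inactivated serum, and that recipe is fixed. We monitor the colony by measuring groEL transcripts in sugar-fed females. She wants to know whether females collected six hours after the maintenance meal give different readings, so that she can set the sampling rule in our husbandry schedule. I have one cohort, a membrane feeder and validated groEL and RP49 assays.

The heated serum makes me pause. Heating disables some blood components and can remove a Wolbachia response that an unheated meal would produce. That becomes a problem when someone uses the processed meal to draw conclusions about blood feeding in general, and in that case a matched unheated group is needed.

Here, though, the maintenance meal is the very thing I have been asked about. Every fed female that we monitor will have eaten this recipe, so it is not standing in for anything. An unheated group could not change the sampling rule, and I will go ahead with two groups.

I will feed sugar and the usual meal in parallel and collect at six hours, starting with four pools of five abdomens per group. After checking that RP49 is stable, I will calculate 2^−ΔCt, where ΔCt is the groEL Ct minus the RP49 Ct. I will give her the group difference with its confidence interval, name the diet in my note, and add pools if the interval is too wide for her decision.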